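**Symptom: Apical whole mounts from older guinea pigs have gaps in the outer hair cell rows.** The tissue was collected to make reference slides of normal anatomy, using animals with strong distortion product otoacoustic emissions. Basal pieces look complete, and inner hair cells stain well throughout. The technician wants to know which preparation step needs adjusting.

**Possible cause:** The cells may have died during life. Blaming the dissection because emissions were strong overlooks how much they can conceal. Aged, well-hearing mice can lack around half to three quarters of the outer hair cells at a place while its nominal frequency still gives nearly youthful emissions. Their loss can start apically, so low and middle frequencies are the least reassuring. These proportions may not hold in guinea pigs, so test the tissue directly.

**Action:**

1. Process young cochleae of the same strain alongside the old ones, labeling with phalloidin and for myosin VI.
2. Exclude torn areas. Supporting cell scars in an intact surface point to real loss.
3. Count each hair cell type over 100-micrometer stretches at recorded distances from apex to base.
4. Express old density as a percentage of mean young density at each position.
5. Where counts conflict with emissions, recheck the frequency map and count adjacent stretches.

**Resolution:** Accept a deficit that persists in undamaged tissue, even if the base is perfect. Choose reference specimens by their counts.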